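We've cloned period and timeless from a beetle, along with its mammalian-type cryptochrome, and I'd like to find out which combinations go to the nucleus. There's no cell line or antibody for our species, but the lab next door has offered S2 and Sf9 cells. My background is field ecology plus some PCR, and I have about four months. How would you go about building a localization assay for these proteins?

I'd use fluorescently tagged proteins in S2 cells, which need no antibody, grow at 25°C without CO2 and are the standard host for insect clock proteins. Keep Sf9 as a fallback, since moths have their own mammalian-type CRY.

Spend the first month learning cell culture next door and cloning each gene into an actin promoter vector such as pAc5.1, both untagged and fused to EGFP. Gibson assembly suits your PCR experience. Remove the stop codon before C-terminal tags, and sequence every plasmid.

In month two, pilot each tagged protein alone, with each untagged partner, and with both, giving twelve conditions. Transfect about a million cells per well in twelve-well plates, following the reagent's instructions and equalizing DNA with empty vector. Include plain EGFP and a nuclear-targeted version as controls.

After 48 hours, settle cells on concanavalin A coated coverslips for an hour, which flattens them and makes scoring much easier. Fix in 4% formaldehyde for 15 minutes and stain with DAPI. Score 100 moderately bright cells per condition, blind, as nuclear, cytoplasmic or both.

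Use the remaining time for three independent repeats, an anti-GFP blot to check that the fusions are intact, and retesting key results with the tag at the other end. If everything stays cytoplasmic, a few hours of leptomycin B can reveal entry masked by export. If PER and TIM still stay out, try cotransfecting full-length Drosophila importin α1, since the fly pair needs it and some S2 sublines seem to have too little, though your beetle's proteins may use another route.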